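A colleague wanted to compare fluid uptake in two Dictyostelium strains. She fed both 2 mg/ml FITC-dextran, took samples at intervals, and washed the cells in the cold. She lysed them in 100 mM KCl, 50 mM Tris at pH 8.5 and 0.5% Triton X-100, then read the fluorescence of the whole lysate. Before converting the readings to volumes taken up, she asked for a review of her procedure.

The procedure is sound, and she can go ahead with the conversion.

That much KCl would matter if she were isolating intact endocytic vesicles that had to stay acidic. Above roughly 25 mM monovalent ions, those vesicles can clump and lose acidity that ATP may not restore, so they are better prepared in low-salt HEPES/Tris with about 210 mM sucrose. Laboratories differ on this effect, and anyone doing such an isolation should check pH and clumping at several salt levels.

Her buffer, however, contains Triton X-100. The detergent dissolves the vesicle membranes and releases the dye, leaving no gradient to protect. This suits her purpose, because acid dims FITC, and all the dye now sits at the same alkaline pH.

She should subtract the time-zero reading, convert the remainder to dye mass using standards made in the lysis buffer, and divide by the feeding concentration to obtain volume. After normalizing to cell number or protein, she can compare the initial slopes for the two strains. Her buffer needs no change.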